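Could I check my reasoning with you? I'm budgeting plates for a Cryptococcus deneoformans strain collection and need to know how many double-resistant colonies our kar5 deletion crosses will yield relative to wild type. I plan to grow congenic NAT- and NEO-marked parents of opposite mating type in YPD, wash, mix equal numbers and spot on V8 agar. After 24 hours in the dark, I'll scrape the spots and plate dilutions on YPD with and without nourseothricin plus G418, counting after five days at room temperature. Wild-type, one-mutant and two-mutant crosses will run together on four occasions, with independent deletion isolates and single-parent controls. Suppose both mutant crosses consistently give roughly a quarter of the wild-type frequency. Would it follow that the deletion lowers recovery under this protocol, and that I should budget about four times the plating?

Let's start with what a colony on the double-drug plate represents. We need two parents to fuse, and the product has to survive scraping and grow while keeping both markers. Kar5 acts in nuclear fusion, so a deficit could arise after the cells have joined, for instance if unfused nuclei separate during outgrowth. That would matter if we claimed a defect in cell fusion. Our claim concerns recovery, however, and losses at any of these steps properly count towards it.

Could something other than the deletion lower the count? Congenic parents and independent deletion isolates make a background mutation unlikely, while running the crosses together protects us against differences between V8 batches. Single-parent controls would reveal spontaneous resistance or weak selection. The drug-free plates give us the viable count, so uneven scraping largely cancels. Mutant colonies might appear late, but five days at room temperature is the protocol we are budgeting for, and colonies that miss that deadline are unavailable to us anyway.

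We might also wonder why one mutant parent does as much harm as two, since the wild-type partner could supply the protein. However, Kar5 may be needed in both nuclear envelopes, or its dose may matter. We can leave that unresolved without changing the plate count.

For the arithmetic, a quarter of the frequency means plating about four times as many viable cells for the same expected yield. Crowding could undermine this if we loaded them all onto one plate, but using more plates at the same density avoids it. We are also counting double-resistant colonies without assuming that they are all stable diploids.

I am fairly confident that your reading holds, with little risk of being misled. Given that consistent result, we can say the deletion lowers recovery of double-resistant colonies under this protocol. I would go ahead as planned and budget roughly four times the plating for the mutant crosses.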